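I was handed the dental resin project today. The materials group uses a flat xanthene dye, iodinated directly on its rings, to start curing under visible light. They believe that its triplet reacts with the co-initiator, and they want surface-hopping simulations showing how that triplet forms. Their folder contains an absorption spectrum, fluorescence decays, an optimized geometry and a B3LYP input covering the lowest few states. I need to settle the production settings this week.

What will actually flip the spin? The low ππ* states should barely couple. Large coupling needs perpendicular p orbitals on one iodine, so I need its in-plane lone-pair excitations, perhaps 2 eV higher. Those are charge-transfer states, which B3LYP may drop by over 1 eV while getting the color right. With mixing near (coupling/gap)², I can't trust the inherited input.

I'll start ADC(2) with ten roots per spin and extend until every iodine's nπ* states and the lowest C–I σ* states show up. Then I'll run B3LYP, M06-2X and BHLYP with the same triple-zeta basis and pseudopotential, using Tamm–Dancoff if the dynamics will. I'll match by orbitals, keeping oxygen lone pairs distinct, and tabulate energies and couplings.

Anything that sinks the iodine states is out, even if the survivors overshoot S1. The best survivor across both spins gets the trajectories, with the strongly coupled upper states included.

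Support for this comes only from BODIPY dyes, so I'll check my choice against ADC(2) along excited-state relaxation and out-of-plane bending.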